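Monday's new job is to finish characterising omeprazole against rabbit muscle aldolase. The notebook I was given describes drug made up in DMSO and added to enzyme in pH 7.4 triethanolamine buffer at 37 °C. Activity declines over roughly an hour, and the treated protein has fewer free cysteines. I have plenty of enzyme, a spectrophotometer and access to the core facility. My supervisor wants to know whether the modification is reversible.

My instinct is to say "disulfide, so DTT will remove it", but that comes from the stomach, where acid activates the drug. This stock has never been acidified. Cysteine may instead attack benzimidazole C2 and leave a thioether, in which case DTT would stop the decline and give nothing back.

First, I'll control pH history by running unacidified and acid-activated drug side by side, both finishing at pH 7.4.

Second, I need timings. I'll fit A(t) = A₀exp(−kt) at several excess drug concentrations and take the second-order constant from the slope of k against concentration.

Third comes the deciding experiment. Separate aliquots get 5 mM DTT at around 75%, 50% and 20% remaining activity, while another continues without it. A DTT tube can finish well above that control simply because its free drug was quenched. I'll only call it reversal if the tube gains activity after the addition. Failure at the earliest point would argue against slowly accumulated damage.

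Fourth, I'll count thiols before and after 15 minutes in DTT. Modified protein may precipitate, so I must centrifuge, desalt and measure its concentration again. Using Ellman's reagent in SDS in a 1 cm cuvette, I'll divide ΔA412 by 13,600 times the molar monomer concentration. If activity and thiols return, I'll favour a disulfide. Thiols alone would suggest lasting damage, and neither would suggest a resistant adduct. Some modified cysteines may be harmless, so finding the responsible one needs mutants.

Fifth, I'll check folding by circular dichroism and assembly by size exclusion, then submit reduced protein for tandem mass spectrometry. The search must allow both two-ring and benzimidazole-only adducts, since the pyridine portion can be lost. I calculate +146.05 Da for simple methoxybenzimidazolyl substitution.

The C2 linkage is only a proposal, and aldolase may behave differently. Before writing "resistant", I'll also reduce it in denaturant in case a disulfide is merely buried.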